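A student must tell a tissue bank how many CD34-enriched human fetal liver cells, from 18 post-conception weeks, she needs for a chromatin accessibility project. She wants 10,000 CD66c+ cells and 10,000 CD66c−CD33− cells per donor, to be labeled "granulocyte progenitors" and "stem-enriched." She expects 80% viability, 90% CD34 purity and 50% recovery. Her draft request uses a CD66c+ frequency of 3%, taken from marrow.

**1. What must she do before ordering?**
She must measure both gates in a fetal pilot with stem markers and fluorescence-minus-one controls. CD66c and CD33 are broadly expressed here, so double-negative cells may be limiting. Dependable reference percentages are lacking.

**2. If double negatives were 2% of CD34+ cells, what should she request?**
She would need 10,000/(0.02 × 0.8 × 0.9 × 0.5), or about 1.4 million cells per donor.

**3. Are her labels justified?**
No. The positive fraction may contain many phenotypic stem cells, and establishing commitment requires functional testing.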